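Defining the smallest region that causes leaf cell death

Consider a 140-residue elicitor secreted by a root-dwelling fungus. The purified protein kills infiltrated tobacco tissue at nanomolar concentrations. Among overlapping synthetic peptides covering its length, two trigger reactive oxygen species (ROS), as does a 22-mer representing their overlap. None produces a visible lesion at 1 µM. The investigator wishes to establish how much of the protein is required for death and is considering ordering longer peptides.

The next experiment should test the same segment on a carrier. A free peptide can trigger ROS without killing even though its sequence kills as a fusion, so simply lengthening peptides may overestimate the minimum.

Keep synthetic peptides for ROS. For death, express the 22-mer, a version with four native residues on each side, and stepwise truncations in E. coli behind a His tag and maltose-binding protein (MBP). Purify on nickel resin and leave the carrier attached. Infiltrate at equal molarity, well above the full-length protein's half-maximal dose; 1 µM is reasonable when that dose is a few tens of nanomolar. Include identically purified MBP, the full-length fusion and the free 22-mer on each leaf. Score on days two to five in three independent experiments.

Call a segment inactive at that dose only if its fusion, verified intact by mass, repeatedly resembles MBP while a longer fusion kills. Evidence for this format effect comes from one protein family, so the matched peptide comparison matters. Report readout, format and dose, since an active fusion does not establish activity without its carrier.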